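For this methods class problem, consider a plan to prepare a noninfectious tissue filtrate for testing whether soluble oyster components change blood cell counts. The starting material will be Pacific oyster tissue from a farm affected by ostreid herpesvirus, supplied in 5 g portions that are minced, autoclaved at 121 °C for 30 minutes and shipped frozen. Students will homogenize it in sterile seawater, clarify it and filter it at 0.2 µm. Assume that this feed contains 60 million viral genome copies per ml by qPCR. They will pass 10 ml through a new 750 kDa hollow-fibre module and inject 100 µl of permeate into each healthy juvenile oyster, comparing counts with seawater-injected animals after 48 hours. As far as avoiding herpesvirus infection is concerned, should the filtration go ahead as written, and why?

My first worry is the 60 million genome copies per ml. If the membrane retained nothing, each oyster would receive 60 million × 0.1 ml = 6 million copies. Neither a 0.2 µm filter nor a nominal 750 kDa rating guarantees that every virus particle is stopped. Even an assumed 1% passage would leave 60,000 copies per injection, so with fresh tissue I could not call the permeate noninfectious.

But is anything in this feed still able to infect? The tissue has been held at 121 °C for 30 minutes, which destroys the envelope and proteins that a herpesvirus needs to enter cells, and damages its long genome. A cold centre might protect virus in a bulky load, but minced 5 g portions heat through quickly. The high count is no contradiction, because qPCR detects short stretches of DNA that can outlast infectivity.

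Could live virus return afterwards? Freezing cannot revive it, no living oyster cells remain to support it, and sterile seawater and a new module offer no evident source. Whatever viral material crosses the membrane will already be inactive.

So yes, as far as avoiding herpesvirus infection is concerned, I would go ahead as written. I am highly confident, because the autoclave removes the hazard before filtration begins, however much viral DNA reaches the permeate.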